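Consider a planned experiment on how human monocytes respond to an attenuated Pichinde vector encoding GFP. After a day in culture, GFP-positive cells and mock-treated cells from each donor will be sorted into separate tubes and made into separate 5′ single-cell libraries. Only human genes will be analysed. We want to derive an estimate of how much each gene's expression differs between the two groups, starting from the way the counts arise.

The sorter assigns each cell to its group before any RNA is copied. Assuming that oligo-dT misses untailed arenavirus RNA causes trouble when viral reads must identify the carrier cells, because the standard 5′ kit does detect it and usable libraries may be dismissed. Here, fluorescence supplies that label.

Let m(g) be the number of transcripts of host gene g in a sample, and let e(g) be their relative capture efficiency. The expected count is c(g) = s × e(g) × m(g), where s reflects overall recovery and sequencing depth.

Sum the counts across cells for each donor and group, and divide by a size factor calculated from host genes to remove s. We assume that e(g) is the same in both groups and that most host genes are unchanged. The ratio of normalised counts then estimates m(g) in GFP-positive cells relative to m(g) in mock cells, on a per-cell basis, because e(g) cancels.

Capture of vector RNA appears nowhere in this ratio, so no belief about it can alter the answer. Use the standard kit and human reference, and test differential expression with samples paired by donor.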